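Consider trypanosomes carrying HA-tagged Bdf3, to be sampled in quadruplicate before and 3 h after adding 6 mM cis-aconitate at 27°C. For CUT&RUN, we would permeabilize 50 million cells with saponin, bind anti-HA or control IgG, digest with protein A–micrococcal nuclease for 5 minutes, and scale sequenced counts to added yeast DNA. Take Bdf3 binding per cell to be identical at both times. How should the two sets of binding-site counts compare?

Let's follow what gets counted. Each bound Bdf3 gives the nuclease a chance to release a fragment. With equal cell numbers and equal yeast DNA additions, dividing by yeast reads cancels library recovery and sequencing depth, leaving fragments released per cell.

Could a genome-wide shift fake an occupancy change? The yeast DNA cannot correct for cell loss, permeabilization or digestion, so we would need one of those to differ consistently between times. An apparent doubling would take roughly twice the release, or enough extra background to rival the peaks. At three hours, we have cells early in differentiation, with broadly similar membranes and DNA content, going through the same short digestion. A difference that large is unlikely, and IgG would reveal a rise in nonspecific cutting.

We might also wonder whether cis-aconitate chelates the calcium that the nuclease needs. However, the medium is washed away well before we add calcium, so carryover should be negligible.

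We should therefore expect matching yeast-scaled counts at the binding sites, with a 3 h to 0 h ratio near one and log2 fold changes scattered around zero. Both sets should show similar enrichment over IgG.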